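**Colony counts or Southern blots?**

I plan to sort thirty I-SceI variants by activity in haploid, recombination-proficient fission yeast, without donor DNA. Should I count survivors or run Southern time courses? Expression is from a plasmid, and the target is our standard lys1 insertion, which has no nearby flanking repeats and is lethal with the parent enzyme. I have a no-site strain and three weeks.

**Best answer**

Survival is an indirect measure, and indirect measures miss activity when the link to the visible outcome breaks. Here the link is that a cut must kill. It fails near a dispensable chromosome end, where cells can lose the tip, degrade about 19 kb to a repeat, and recombine to rebuild an end. Almost all then survive efficient cutting.

Your target, however, is at lys1, an internal site already validated as lethal. Essential genes lie on both sides, so neither fragment can be abandoned.

Count colonies, which is much less work for thirty variants. For each, divide induced by uninduced colony-forming units and normalise to your no-site strain. The variants with the lowest survival are your most active.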